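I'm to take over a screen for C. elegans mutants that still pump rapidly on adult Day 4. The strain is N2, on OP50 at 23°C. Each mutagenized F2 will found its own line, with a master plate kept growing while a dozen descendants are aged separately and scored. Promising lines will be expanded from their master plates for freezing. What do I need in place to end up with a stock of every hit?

My first concern with any aging screen is whether I can get offspring from the winners. Hermaphrodites are running low on sperm by Day 4, so if the scored worm is the only source of its mutation, I have to breed from an animal that has little self-fertility left. That is when I'd consider an earlier, temporary dose of FUdR, which gives more progeny from a Day 4 mating than young males achieve alone.

But which animals actually become parents here? The stocks come from the master plates, and those hold young, fertile relatives of the worms I score. The aged dozen only have to supply a pumping rate. They could be completely sterile and I would lose nothing.

So there is no late cross to improve, and testing a fertility treatment would be wasted effort. What I do need is matching labels on master and assay plates, and masters that stay fed and clean until scoring is done. I'll run the screen as written, retest the fast pumpers, and freeze each confirmed line from its master.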